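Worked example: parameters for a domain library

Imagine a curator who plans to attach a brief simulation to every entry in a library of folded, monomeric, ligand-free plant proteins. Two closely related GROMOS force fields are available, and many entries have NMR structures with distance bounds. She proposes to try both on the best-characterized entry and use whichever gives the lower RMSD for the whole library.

One entry cannot speak for the library. In brief simulations, differences among proteins and among repeat runs exceed those between related GROMOS force fields, and metrics frequently disagree.

She needs about five contrasting entries, each run identically in triplicate, with the force fields compared entry by entry on RMSD, hydrogen bonding, surface area, secondary structure and NOE violations. Where entries disagree, her next step is a larger sample, analyzed for example with a mixed-effects model. If an advantage exists across entries and metrics, she should accept it provisionally. If not, she should publish the trade-offs.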